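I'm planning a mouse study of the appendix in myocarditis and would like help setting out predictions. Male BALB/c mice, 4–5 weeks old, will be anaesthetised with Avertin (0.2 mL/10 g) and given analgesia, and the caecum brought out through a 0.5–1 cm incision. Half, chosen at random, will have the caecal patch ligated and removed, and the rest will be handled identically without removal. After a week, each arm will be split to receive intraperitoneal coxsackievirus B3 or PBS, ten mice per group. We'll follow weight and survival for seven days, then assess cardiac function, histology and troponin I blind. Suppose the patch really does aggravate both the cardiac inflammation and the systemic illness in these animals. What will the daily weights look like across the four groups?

The scale responds to food intake, hydration, gut contents and growth, so in this model it mainly reports systemic illness, including the pancreatitis that coxsackievirus B3 causes. Since you are supposing that the patch aggravates systemic illness as well as cardiac inflammation, weight should track the benefit of removing it.

Surgery could also depress weight. To distort your comparison, though, its effects would have to persist beyond a week and differ between arms by an amount approaching the viral loss. Young mice usually lose a little for a day or two after a small laparotomy and are growing again well before day seven. Both arms share the anaesthetic, analgesia and caecal handling, and any lasting cost of the resection itself would show in the PBS pair. I would not expect it to matter much. If the patch contributed nothing, you would see two overlapping infected curves below two overlapping PBS curves.

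Deaths or humane-endpoint removals could flatter the last few means by taking out the lightest mice, particularly in the infected sham group. That might narrow the late gap, but it should leave the earlier separation visible, so show individual trajectories and numbers remaining alongside survival.

Plotting weight as a percentage of its value on the day of injection, expect all four groups to start together. The two PBS groups should overlap and gain steadily, by roughly 5–15% over the week. Both infected groups should stall and begin losing around days 2–3. Infected sham mice should fall furthest, perhaps to roughly 15–25% below baseline by days 5–7, subject to your humane endpoints. Infected mice without the patch should lose less and may level off earlier, while remaining below the PBS groups. The magnitudes depend on the inoculum, but the predicted order is both PBS groups highest, patch removal plus virus intermediate, and sham plus virus lowest.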